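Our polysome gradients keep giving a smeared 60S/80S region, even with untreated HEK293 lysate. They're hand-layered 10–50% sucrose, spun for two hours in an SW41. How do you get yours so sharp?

My first suspect is the gradient, since hand layering easily disturbs the steps. Try about 2.2 ml each of 50, 40, 30, 20 and 10% sucrose, freezing each layer at −80°C before adding the next, then thaw upright overnight at 4°C. A gradient maker is even better if you can borrow one.

Next come loading and separation. Layer only 200–300 µl, containing about 3–5 A260 units, after clearing the lysate at 16,000 g for ten minutes. Spin at 36,000–38,000 rpm for 2.5 hours at 4°C with gentle braking. If subunits matter more than heavy polysomes, a 10–35% gradient will spread them further apart.

Check the buffer too, because low magnesium or high salt loosens 80S ribosomes. A good starting point for both lysate and sucrose is 20 mM HEPES pH 7.4, 100 mM KCl, 5 mM MgCl2, 1 mM DTT and 100 µg/ml cycloheximide, without EDTA. Add 1% Triton and RNase inhibitor for lysis, and harvest at 70–80% confluence, since overgrown cells give a large 80S peak that swamps the 60S.

To find the culprit in one spin, run full and one-third loads on both old-style and frozen gradients. If all four smear, look at the fractionator before changing buffers: clean the flow cell, clear any bubbles and slow it to about 0.75 ml/min.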